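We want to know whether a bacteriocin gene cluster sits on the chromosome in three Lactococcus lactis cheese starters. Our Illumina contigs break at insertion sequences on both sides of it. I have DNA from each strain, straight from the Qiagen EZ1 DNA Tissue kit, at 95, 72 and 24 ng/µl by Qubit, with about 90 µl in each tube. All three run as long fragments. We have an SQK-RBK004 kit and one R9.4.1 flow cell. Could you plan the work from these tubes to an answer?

Closed chromosomes will settle the location, and the decision that most affects your chance of getting them is how much eluate enters the barcoding reaction. The kit asks for 400 ng in 7.5 µl, which would take 4.2 and 5.6 µl of your stronger extracts. However, EZ1 elution buffer reportedly inhibits the preparation above 2 µl, possibly through its sodium azide. Chasing the full mass could cost you the reads that span those insertion sequences.

1. Confirm that the tubes contain the kit's own elution buffer, and allow no more than 2 µl per reaction.
2. Multiply each concentration by 2 µl. You get 190, 144 and 48 ng. About 125 ng can close a bacterial chromosome.
3. For the first two strains, mix 2 µl of extract with 5.5 µl of nuclease-free water. Skip cleanup, even if A260/230 is low, since the buffer itself lowers that ratio.
4. The third falls far short, so bind it to an equal volume of AMPure beads, mixing by flicking. Wash, elute in about 20 µl of water and requantify. Use 400 divided by the new concentration, up to 7.5 µl, and make up any remainder with water.
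5. Barcode and sequence to at least 50× per strain. Closure becomes doubtful below about 30×, a mean read length of 2 kb or a read N50 of roughly 3 kb.
6. Assemble with Flye, try another assembler on any open chromosome, and polish with your Illumina reads.
7. Search the assemblies for the cluster, and confirm its position with reads that cross each insertion sequence into unique DNA. A hit on a loose linear contig leaves the question open.

The volume limit rests on thin evidence, and closure also depends on each strain's repeats. Spare barcodes would let you check it with several eluate volumes beside a bead-cleaned aliquot.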